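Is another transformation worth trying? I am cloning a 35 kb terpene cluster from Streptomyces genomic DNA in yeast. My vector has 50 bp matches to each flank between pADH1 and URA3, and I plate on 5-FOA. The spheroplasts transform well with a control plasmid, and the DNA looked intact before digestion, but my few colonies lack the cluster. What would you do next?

Rebuild with roughly 1 kb arms flanking the entire pADH1-URA3 cassette, in genomic order and orientation. Linearize at a unique site in a short linker between promoter and gene, and keep the 5-FOA.

Your hooks probably recombine too poorly, and their present position accepts only about 130 bp. Outside the cassette, long arms fit and still recombine. Capture deletes URA3, whereas reclosure restores its expression and kills the cell. Experience with this arrangement is limited, so verify both ends and the middle of the insert by PCR.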